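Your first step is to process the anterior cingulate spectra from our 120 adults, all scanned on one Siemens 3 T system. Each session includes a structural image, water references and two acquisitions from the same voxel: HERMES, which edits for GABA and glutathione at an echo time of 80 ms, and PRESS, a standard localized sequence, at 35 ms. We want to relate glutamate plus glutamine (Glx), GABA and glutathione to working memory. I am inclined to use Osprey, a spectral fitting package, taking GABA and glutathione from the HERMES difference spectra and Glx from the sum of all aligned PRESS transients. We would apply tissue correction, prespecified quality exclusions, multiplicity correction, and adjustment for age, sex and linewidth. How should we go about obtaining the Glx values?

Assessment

Glx could come from either acquisition, so we should first check that PRESS is the better source. Glutamate and glutamine have strongly coupled protons, and by 80 ms their multiplets have lost considerable signal through dephasing and relaxation. Their appearance in the HERMES difference spectrum also depends on incidental co-editing, which varies with frequency drift. At 35 ms we keep more signal and have no editing pulses to worry about.

The shorter echo does retain more macromolecule signal beneath Glx, along with overlap from NAA and GABA. Could that create a false association with memory? Osprey models these contributions explicitly, and with one scanner and protocol, much of the remaining bias should be shared across participants, shifting the mean without changing the correlation. The likeliest sources of differences between people are age and linewidth, both already covariates. Poor separation of glutamate from glutamine matters little because we are reporting their sum.

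Next, combining all the transients could blur the peaks if someone moves or the field drifts. Frequency and phase alignment corrects ordinary drift, and the quality exclusions should catch badly degraded spectra. Since unedited PRESS involves no subtraction, there are no editing subtraction artefacts, and keeping every transient gives us the benefit of noise falling with the square root of their number.

Finally, scaling to water brings in the contents of the voxel. Cerebrospinal fluid contributes plenty of water but almost no Glx, so atrophy could masquerade as a low concentration. The structural image and planned tissue correction address that directly. Using one voxel for both acquisitions also keeps the three metabolites anatomically comparable.

We can be confident in going ahead as planned. We should obtain Glx by fitting the combined, aligned PRESS transients in Osprey with the matching 35 ms basis set, then carry the water-scaled, tissue-corrected values into the stated analysis, with GABA and glutathione coming from the HERMES difference spectra.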